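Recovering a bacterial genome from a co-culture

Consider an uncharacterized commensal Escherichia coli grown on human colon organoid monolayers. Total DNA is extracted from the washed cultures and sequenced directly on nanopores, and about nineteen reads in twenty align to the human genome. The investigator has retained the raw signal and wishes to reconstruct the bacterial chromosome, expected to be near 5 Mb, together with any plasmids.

Subtracting human alignments leaves a mixture of bacterial reads, human repeats and probably low-quality reads. This mixture exaggerates bacterial coverage, and assembling it can fragment the chromosome and present repeats as plasmids. Positive evidence of origin is therefore needed. The Dam enzyme, absent from mammals, supplies it by placing 6-methyladenine at sites roughly 256 bases apart. Unlike Dcm cytosine methylation, this mark can be called dependably in uncorrected reads.

Basecall with a matching 6-methyladenine model, retaining MM and ML tags, and align to the fullest human reference available. For every read, divide the number of Dam sites with probability above 0.8 by the number either above 0.8 or below 0.2. Initially accept unaligned reads scoring at least 0.5 over three or more sites, then adjust until human reads are almost entirely excluded. Divide accepted bases by 5 Mb to obtain coverage, and assemble.

Support for this procedure is limited, and newer chemistry may narrow its benefit. To judge it, also assemble the whole unaligned set and a random sample as large as the accepted set.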